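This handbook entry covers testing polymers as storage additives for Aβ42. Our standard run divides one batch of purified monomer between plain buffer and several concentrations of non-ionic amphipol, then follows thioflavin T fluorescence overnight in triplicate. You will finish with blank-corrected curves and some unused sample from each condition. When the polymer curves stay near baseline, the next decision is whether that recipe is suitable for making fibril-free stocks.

A thioflavin T signal reflects only the fibrils that the dye can reach. Monomer incubated with amphipol can form abundant fibrils with little fluorescence, possibly because polymer covers the binding grooves. All three replicates would share that error.

1. Record the order of mixing, because it can reverse the outcome while barely changing the curve. Starting from monomer, treat even a slight rise as possible extensive fibril formation. If you want stable oligomers, form them in dodecyl phosphocholine, add amphipol, and then remove the detergent with adsorbent beads.

2. Examine samples with and without polymer by negative-stain electron microscopy. This is the decisive step because it does not rely on dye. Sample both together once the control has formed fibrils, dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. Compare several fields and look for particles along fibrils.

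3. Image polymer alone, because empty particles and trapped oligomers can both appear as spheres about 5 nm wide. Staining also dilutes detergent, which may distort oligomers that need it.

4. Read the images alongside the curves. Many fibrils in a dim sample mean that the dye is under-reporting, and the recipe fails. Their absence supports suppression, but you still need size exclusion chromatography plus NMR or limited proteolysis to identify what is in solution.

5. If you need a number, pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Adding polymer to finished fibrils may also reveal interference, although a steady signal cannot exclude coating during growth. Both checks are suggestions rather than validated procedures.

Record only "reduced fluorescence" until an independent method agrees. The evidence for hidden fibrils is qualitative and limited to one peptide and polymer at pH 9, so check each new mixture. Some additives may truly inhibit aggregation.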